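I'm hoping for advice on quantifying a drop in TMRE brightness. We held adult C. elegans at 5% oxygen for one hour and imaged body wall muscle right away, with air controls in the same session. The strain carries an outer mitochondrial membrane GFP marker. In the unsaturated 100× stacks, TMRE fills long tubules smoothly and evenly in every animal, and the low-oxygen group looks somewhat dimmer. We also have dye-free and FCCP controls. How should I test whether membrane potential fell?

You can measure the entire mitochondrial network in the ordinary way. Long, severe hypoxia can produce protein aggregates that TMRE stains as puncta, and those need excluding because they can mask a loss of potential. After a milder exposure, the deciding question is whether puncta are present. Your well-resolved images show smooth, even staining in every animal, so there is nothing to exclude.

Begin by verifying that staining and acquisition were identical between groups. Have a colleague hide the group labels, then select in-focus slices from the same body region in each worm. Use those slices for intensity measurements, since a maximum projection keeps only the brightest value at each position.

Next, estimate a constant red-channel background from your dye-free animals and subtract it throughout.

Build the mitochondrial mask from the GFP channel, with the same permissive settings for all worms. This choice matters most for your experiment. A mask drawn from TMRE would drop the faintest mitochondria and shrink the very decrease you want to measure. View the masks over the images to make sure they follow the tubules and leave out intestinal autofluorescence.

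Now take the mean TMRE intensity over the full mask, combining fields so that each worm contributes a single number. Express that number as a fraction of the average air control from the same session. Show all the animals, estimate the difference with a confidence interval, and repeat the exposure on independent days, accounting for day in the comparison.

Finally, run the FCCP animals through the same analysis. The GFP will still locate their mitochondria, and the TMRE signal there should fall close to background.

If that control works and the dimming reproduces, the usual interpretation holds, and you have evidence of lower membrane potential after the exposure. Report it as relative TMRE fluorescence, since the measurement is not calibrated in millivolts.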